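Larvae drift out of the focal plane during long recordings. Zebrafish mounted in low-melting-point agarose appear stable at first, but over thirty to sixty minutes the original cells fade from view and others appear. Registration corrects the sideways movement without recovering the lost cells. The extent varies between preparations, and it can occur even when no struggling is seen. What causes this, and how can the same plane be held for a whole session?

The likeliest cause is slow settling of the agarose or the larva within it, followed by thermal drift of the microscope. Both move the plane axially, which 2D registration cannot fix. To separate them, image beads stuck to the dish and beads mixed into the agarose. Drift of the dish beads implicates the microscope or holder, drift of only the embedded beads implicates the gel, and stable beads implicate the fish.

Use 1.5 to 2% agarose, with the larva close to the glass and the gel anchored so it cannot lift. Let it set for 10 to 15 minutes, add medium, then wait 30 minutes on the stage while it equilibrates. Warm the microscope for an hour, clamp the dish, and keep bath temperature and level constant. If the fish itself creeps, paralyse it with alpha-bungarotoxin, provided your experiment and protocol allow. Avoid tricaine for activity recordings because it suppresses firing.

To hold the plane reliably, take a reference stack spanning about 20 µm either side in 1 to 2 µm steps. Every minute or two, match an averaged image against it and correct the focus. Coverslip-based focus locks won't follow movement within the gel.

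If online correction isn't available, refocus between five to ten minute blocks, or record a small volume with planes 2 to 3 µm apart and register it in 3D.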